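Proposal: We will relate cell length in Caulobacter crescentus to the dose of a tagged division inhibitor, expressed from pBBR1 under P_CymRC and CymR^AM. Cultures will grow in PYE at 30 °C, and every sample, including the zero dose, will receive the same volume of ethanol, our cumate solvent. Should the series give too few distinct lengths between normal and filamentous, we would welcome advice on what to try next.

Review: Ethanol is the customary suspect, but it is constant across your series and so would not account for differences between doses.

My concern is that you need a dimmer, and have chosen an evolved control protein that responds to very little inducer. Such responsiveness can be accompanied by poorer repression, and an intact DNA-binding domain is no guarantee against this. The lowest attainable output then rises, while the response is used up over a smaller span of doses.

If CymR^AM behaves that way here, your zero-dose cells may already be elongated, and modest additions may produce filaments. You might report that division fails abruptly when the circuit simply cannot deliver the lower inhibitor levels. Closer spacing of doses would not lower that floor.

I would change the repressor next. Its S110G and A171V substitutions increase basal expression and narrow the graded range on pBBR1 in E. coli and Burkholderia, although Caulobacter needs its own check. Restore serine 110 and alanine 171 together, retaining P_CymRC and the codon-optimized repressor gene, as this is the tightest combination tested. Run it beside the evolved and canonical circuits on one backbone. Borrow the E. coli range of a few micromolar to about 200 µM, and extend it if output is still climbing. If the substitutions are responsible, the reverted circuit should show less tagged inhibitor on an uninduced blot, and a more gradual rise with cumate.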